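When is a weak response merely an unfinished one? Immune cells in stimulated blood release oxidants, which can be measured as light. Pig blood peaks within about 15 minutes, but horse blood takes nearly an hour, for unknown reasons that may include protocol differences. Stop at 30 minutes and you shortchange the horse. Any window fitted to fast responders underrates slow ones.

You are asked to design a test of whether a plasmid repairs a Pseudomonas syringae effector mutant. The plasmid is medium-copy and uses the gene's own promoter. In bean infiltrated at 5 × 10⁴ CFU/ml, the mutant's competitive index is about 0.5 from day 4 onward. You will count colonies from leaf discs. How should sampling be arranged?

The tempting schedule again comes from the quicker of two responses.

| Role | Blood | Leaf |
|---|---|---|
| Sets expectations | Pig peak | Onset of defect |
| May come later | Horse peak | Rescue |
| Premature stop | 30 minutes | Day 4 |
| False verdict | Weak cells | Useless plasmid |

The comparison cannot supply the length of the delay, which has to be learned. On limited evidence, rescue in bean can be absent on day 4, absent or partial on day 7, and apparently complete on day 14.

Sample on all three days, choosing the late plateau at day 14 as your primary endpoint in advance. Compete mutant and complement separately against wild type at 1:1, with at least three replicates in each of three experiments. Withhold any verdict of failure until day 14, and accept rescue only if the mutant remains impaired then.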